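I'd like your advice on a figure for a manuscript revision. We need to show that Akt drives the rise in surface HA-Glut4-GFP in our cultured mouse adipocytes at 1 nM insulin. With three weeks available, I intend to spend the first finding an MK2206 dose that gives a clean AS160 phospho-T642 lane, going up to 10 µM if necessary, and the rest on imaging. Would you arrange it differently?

Insisting on a clean lane could make you discard a dose that already works. In your system, the Glut4 response can be gone while T642 remains partly phosphorylated. This isn't consistent across laboratories, so test it directly.

In week one, image and blot together. After 2 hours without serum, pretreat for 60 minutes with vehicle or 0.01, 0.03, 0.1, 0.3, 1 or 3 µM inhibitor, then give 30 minutes with or without insulin. Quantify background-corrected surface HA/GFP in at least 50 fixed, unpermeabilized cells per treatment, and phospho-T642 over total AS160 in companion dishes. Plot both as fractions of the insulin response above basal.

In week two, take the lowest dose that eliminates translocation and test specificity. Electroporate 30 µg of drug-resistant Akt2-W80A plasmid with 45 µg of reporter. The mutant should bring translocation back under drug and have no effect on it in vehicle. It resists up to 1 µM, but you cannot rely on it at 10.

Use week three for repeats, and build the figure around the dose that blocks and can be rescued, even if its lane shows a band.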